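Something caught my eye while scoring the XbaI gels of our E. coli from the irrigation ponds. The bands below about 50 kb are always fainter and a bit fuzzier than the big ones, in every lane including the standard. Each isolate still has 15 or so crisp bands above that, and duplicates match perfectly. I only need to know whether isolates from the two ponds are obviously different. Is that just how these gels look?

Yes, that's normal. Small fragments bind less stain because they contain less DNA, and they diffuse more during the run, so they look fainter and fuzzier. Seeing the same thing in the standard, with crisp larger bands and matching duplicates, tells you there's nothing to fix.

Pick a cutoff around 50 kb, ideally at a band in the standard, and score only above it in every lane. Fifteen or so clear bands is plenty for spotting obvious differences.

Pond E. coli are often very diverse, so expect several patterns within each pond and look at whether any are shared between them. If a pair from different gels looks the same or nearly so, run them side by side before calling it a match.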